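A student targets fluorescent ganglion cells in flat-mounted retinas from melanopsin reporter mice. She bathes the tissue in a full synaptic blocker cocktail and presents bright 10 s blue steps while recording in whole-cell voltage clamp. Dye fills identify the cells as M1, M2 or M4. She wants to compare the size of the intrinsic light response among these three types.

**1. When does testing under blockade overlook melanopsin cells?**

It does so when cells are identified by their spikes, as on extracellular arrays. A weak photocurrent may change synaptically driven firing yet never reach threshold alone. Such surveys benefit from also accepting cells that pass a drug-free comparison of cone-matched, rod-saturating spectra.

**2. Does that concern apply to her experiment?**

It does not. Voltage clamp measures current directly, so spike threshold hides nothing. Her cells are also chosen by fluorescence and typed by shape, regardless of response strength. Ordinary blockade is the right way to isolate their intrinsic currents.

**3. How should she proceed?**

She should verify that fast synaptic responses have vanished, keep holding potential and light intensity constant, and average well-spaced repeats. She can then compare baseline-subtracted peak current and charge among types, retaining weak responders and accounting for cells from the same animal. Reports differ on how readily weak responses are detected, so she should check her detection limit with sweeps recorded in darkness.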